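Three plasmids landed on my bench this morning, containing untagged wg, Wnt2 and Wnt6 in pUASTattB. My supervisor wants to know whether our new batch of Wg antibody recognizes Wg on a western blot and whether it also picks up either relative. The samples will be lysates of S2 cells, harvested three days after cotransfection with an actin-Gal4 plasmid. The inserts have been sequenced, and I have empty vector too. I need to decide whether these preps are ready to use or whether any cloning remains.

These inserts in this vector would make me pause if I were injecting embryos. Untagged Wnts can kill the developing animals even without a driver, probably from low-level hsp70 promoter activity, and I would choose a gypsy-insulated backbone for making stocks. Labs have had mixed luck there, particularly with Wg, so anyone making flies should check survival against a harmless construct.

My samples, though, come from a short transfection of cultured cells. No animal has to get through pupation and breed, and I am adding Gal4 from the start because I want plenty of protein. A little expression without it costs me nothing. The plasmids are fine as they are.

I'll transfect equal amounts of each with actin-Gal4, include an empty-vector well, and harvest on day three. Then I'll load equal total protein and probe parallel blots with the new antibody and a validated Wg antibody. Before reading blank Wnt2 or Wnt6 lanes as evidence of specificity, I'll need independent confirmation that those constructs were expressed. I can seed the cells today.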